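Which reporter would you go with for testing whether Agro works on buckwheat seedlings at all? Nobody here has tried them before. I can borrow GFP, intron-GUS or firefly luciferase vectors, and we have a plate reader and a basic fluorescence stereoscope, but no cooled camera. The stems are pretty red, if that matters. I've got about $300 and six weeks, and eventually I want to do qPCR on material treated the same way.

I'd use intron-GUS. The intron stops Agrobacterium from making the enzyme, staining reveals even a few transformed cells, and ethanol removes both the red pigment and chlorophyll. Weak GFP is hard to distinguish from wound autofluorescence on a basic scope. Luciferase in extracts is useful for ranking conditions later, provided your reader does luminescence and the gene has an intron.

- Spend the money on X-Gluc and acetosyringone, keeping some for RNA reagents.
- Compare dipping with vacuum infiltration on ten or so 4 to 7 day old seedlings each, at OD600 0.5 with 200 µM acetosyringone. Co-cultivate for three days at about 22 °C.
- Vacuum in 1 mM X-Gluc in phosphate buffer (pH 7) with 0.1% Triton X-100 and 0.5 mM each of ferricyanide and ferrocyanide. Slice the stems so it penetrates, incubate overnight at 37 °C and clear in 70% ethanol.
- Include buckwheat treated with Agro lacking GUS, plus a benthamiana positive if available.

Each round takes about two weeks, so you have time to try another strain if the first is blank.

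Stain and score cotyledons, stems and roots, since expression can sit mostly in one organ, and not necessarily one you wounded. Staining uses up the sample, so freeze unstained siblings, split by organ, for qPCR and extract whichever organ turns blue. Buckwheat is rich in phenolics, so use CTAB with PVP, followed by DNase and a no-RT control.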